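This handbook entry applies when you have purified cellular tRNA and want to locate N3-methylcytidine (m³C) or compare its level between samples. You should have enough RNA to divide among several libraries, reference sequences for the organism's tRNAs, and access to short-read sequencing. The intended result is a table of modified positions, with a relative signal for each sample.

Mismatch data arise when a reverse transcriptase meets m³C, inserts an incorrect nucleotide and keeps going. The enzyme therefore largely determines how much signal you recover.

1. **Select ProtoScript II.** This M-MuLV derivative bypasses m³C with strong misincorporation. Choosing HIV-1 RT for low fidelity, or RT-1306 for its m¹A performance, relies on traits that need not transfer. Expect no gain in mutations from either, and more stops from HIV-1 RT.
2. **Add synthetic m³C RNA, then ligate the 3′ adapter.** This supplies a known positive site.
3. **Demethylate about two-thirds, if material allows.** Use AlkB D135S for two hours at 25 °C to test whether mismatches depend on methylation. Keep the rest as untreated replicates.
4. **Reverse transcribe for one hour at 42 °C.** The supplied buffer with 1 mM dNTPs and 10 mM DTT supports bypass. For tRNA, add 16 hours at 35 °C, although the gain from this is untested.
5. **Attach the second adapter to the cDNA.** This preserves truncated molecules.
6. **Score the spike-in.** Count stops before the site, stops just after copying it, and read-throughs. Divide mutated read-throughs by the sum of all three classes, so that stalling is penalized. Use this score to evaluate other enzymes, since the ranking comes from a single sequence context and HIV enzymes may improve with more magnesium.
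7. **Score each cytidine.** Mutation rate is non-C calls divided by coverage, and is mainly C-to-T. AlkB sensitivity is 1 − (treated rate / untreated rate).
8. **Filter out noise.** Begin with at least 20 reads, 20% mutation and 50% sensitivity, then adjust for background and replicate agreement.
9. **Inspect controls.** Serine and threonine tRNAs should show AlkB-sensitive signal at position 32. Resistant spike-in signal may be m³U from deprotection.
10. **Report within limits.** Absolute levels require calibration, new sites require independent confirmation, and the procedure is not validated for mRNA.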